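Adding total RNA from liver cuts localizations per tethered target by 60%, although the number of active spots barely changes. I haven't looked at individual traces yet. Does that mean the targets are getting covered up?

Not necessarily. My first guess is that the RNA is soaking up your imager, since a short probe finds many partial matches in total RNA. That would reduce binding at every target while leaving the spots detectable. Stable covering would tend to remove spots altogether, although transient covering, or partial covering of targets with several sites, could look like your result.

Pull bright times, dark times and intensities from a few dozen traces in each condition:

- Longer dark times with unchanged bright times mean less free imager or transient covering. If that explains everything, the waits should be about 2.5 times longer.
- Higher background with dim or fragmented events suggests missed detections. Adjust the threshold, allow gaps of a frame or two, or use a shallower TIRF field.
- Shorter bright times at normal intensity suggest altered buffer or displacement of the probe. Clean up the RNA and match the salt.

To separate sequestration from covering, wash out the RNA and add fresh imager. A persistent deficit points to bound RNA or damaged targets. Immediate recovery favors a solution effect, though weak covering also washes away. In that case, titrate imager with the RNA present and try a second imager and docking sequence if you can.

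For sequestration, two to three times more imager may be enough, background permitting. Otherwise, capture the targets and wash before imaging.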